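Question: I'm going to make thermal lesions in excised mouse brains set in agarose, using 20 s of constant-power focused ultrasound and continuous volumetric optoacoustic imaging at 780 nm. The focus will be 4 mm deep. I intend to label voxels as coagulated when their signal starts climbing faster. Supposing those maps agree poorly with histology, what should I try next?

Best answer: Most people would suggest motion correction, but an embedded, excised brain has neither breathing nor pulse to correct.

Consider instead your assumption that heating and its consequence push the measurement in the same direction. Where a process acts on two multiplied terms, a change of state can lower one enough to outweigh growth in the other.

In your images, temperature boosts the conversion of light to pressure, whereas scattering by coagulated tissue probably reduces the light delivered. In brain near 780 nm, the net result can be a downturn during heating. A detector waiting for acceleration would then miss the core, however you adjusted its sensitivity.

Findings differ between labs, so first plot your innermost trace and see whether it falls before switch-off. If so, search for interrupted heating. Average baseline-normalised traces in concentric shells, 0.25–0.5 mm thick and elongated like the focus. Fit each with A(1 − exp(−t/τ)), excluding everything after switch-off, because cooling lowers the signal too. Call a shell lesioned when its rise breaks off and R² is below 0.95, provided that it rose above noise at all. Then calibrate that starting value against your sections.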